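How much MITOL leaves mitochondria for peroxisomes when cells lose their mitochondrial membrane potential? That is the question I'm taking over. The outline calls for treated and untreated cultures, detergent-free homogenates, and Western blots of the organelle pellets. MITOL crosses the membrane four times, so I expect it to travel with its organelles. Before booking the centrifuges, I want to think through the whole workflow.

The expectation that it all pellets is the weak point. Transiently expressed MITOL shows up substantially in the 20,400 × g supernatant of needle-sheared HeLa cells, even though it looks mitochondrial by microscopy. It could be detaching or sitting on light membranes, and the explanation is still open. A harder spin may also leave some behind, so my most important addition is a lane for the final supernatant.

I'll use Parkin-expressing HCT116 cells with stably expressed or endogenously tagged MITOL, where this separation works. Half get 10 µM valinomycin for three hours and half get vehicle. Neither gets NMS-873 while alive, because 10 µM shuts down the p97-dependent move I want to see. I could put that concentration in the lysis buffer, but I can't count on it helping, and the HeLa band survives it.

My buffer will be 0.25 M sucrose, 20 mM HEPES-NaOH (pH 7.5), 2 mM EGTA and 1 mM DTT, plus EDTA-free protease inhibitors. After four Potter-Elvehjem strokes, I'll remove nuclei with 5 minutes at 800 × g. Ten minutes at 3,000 × g will bring down mitochondria and some peroxisomes. The liquid then gets 30 minutes at 100,000 × g, yielding a peroxisome-rich pellet with hardly any mitochondria.

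I'll load the same number of cells' worth of each pellet and the remaining liquid, and probe for MITOL, Tom20, PMP70 and LDH. Calling the MITOL signals P1, P2 and S, I expect P2/(P1 + P2) to climb from about a quarter to roughly a third to a half. That ratio is blind to whatever stayed suspended, so I also need S/(P1 + P2 + S) for each condition.

Even a strong S wouldn't prove that living cells hold cytosolic MITOL. I'll book the microscope along with the ultracentrifuge, and record S as unpelleted protein unless images of intact cells justify saying more.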